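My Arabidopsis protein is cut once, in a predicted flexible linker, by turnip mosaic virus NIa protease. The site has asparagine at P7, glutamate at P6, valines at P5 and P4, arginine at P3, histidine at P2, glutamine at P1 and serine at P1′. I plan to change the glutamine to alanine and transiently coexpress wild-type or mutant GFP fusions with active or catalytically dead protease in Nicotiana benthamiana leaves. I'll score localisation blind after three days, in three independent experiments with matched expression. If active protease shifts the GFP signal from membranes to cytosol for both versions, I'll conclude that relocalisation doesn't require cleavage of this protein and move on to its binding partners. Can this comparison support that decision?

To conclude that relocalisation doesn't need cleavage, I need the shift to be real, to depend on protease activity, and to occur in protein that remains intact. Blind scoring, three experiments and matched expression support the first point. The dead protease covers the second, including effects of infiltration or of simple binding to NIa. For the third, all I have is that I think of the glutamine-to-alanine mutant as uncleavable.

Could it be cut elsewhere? The single cut in the wild type can't answer that, since I am changing the sequence. Written out, my mutant is NEVVRHAS. The protease favours valine at P4 and a small P1′, and I have two valines to count from. Counting from the first puts the cut just after histidine. In the wild type the next residue is glutamine, a poor P1′, but I am about to turn it into alanine, a good one. I may be making a replacement site one residue upstream.

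That would require histidine to serve at P1, and no amount of counting tells me whether it will. What has been found experimentally is that such single mutants can remain cleavable, probably by this route, although examples are scarce and the bond hasn't been identified directly.

I therefore can't read movement of both versions as independence from cleavage. Each might simply be shedding its GFP end. I'll replace both the histidine and the glutamine with alanine to spoil the two registers, and image that construct alongside the wild type and single mutant. I'll also blot the scored leaves, counting a construct as resistant only when cleavage products are undetectable. The binding partners can wait until a version that passes that test still relocalises.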